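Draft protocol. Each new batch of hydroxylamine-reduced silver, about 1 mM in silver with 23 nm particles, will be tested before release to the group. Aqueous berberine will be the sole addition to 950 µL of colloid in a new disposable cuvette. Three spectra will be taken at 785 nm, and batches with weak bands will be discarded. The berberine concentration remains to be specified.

Comments. Carry-over between batches would be the first concern for most reviewers, but new cuvettes dispose of it.

The open item matters more, because the test substance also assembles the material under test. Processes of that sort often do best under moderate drive. In yeast engineered to destroy a protein on command, very strong expression of the necessary receptor can leave more target behind, possibly because the surplus holds the partners separately instead of joining them.

With no salt present, berberine controls aggregation. A dose chosen to saturate the silver would give weak bands and could condemn good batches. The signal peaks sharply near 1 µM, drops severalfold at 10–100 µM, and is undetectable at 0.1 µM. Excess may reverse the particles' charge, though this is unconfirmed. Monolayer estimates are too uncertain to set the dose, so specify the following.

1. Add 50 µL of 20 µM berberine to the colloid, giving 1 µM, and measure immediately.
2. Compare batches by the area at 1242–1308 cm⁻¹, allowing 5–10% scatter.
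3. Record the strength of the extinction band near 700 nm, since overdosed mixtures also aggregate.
4. Before discarding a weak batch, try less berberine in a fresh portion.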